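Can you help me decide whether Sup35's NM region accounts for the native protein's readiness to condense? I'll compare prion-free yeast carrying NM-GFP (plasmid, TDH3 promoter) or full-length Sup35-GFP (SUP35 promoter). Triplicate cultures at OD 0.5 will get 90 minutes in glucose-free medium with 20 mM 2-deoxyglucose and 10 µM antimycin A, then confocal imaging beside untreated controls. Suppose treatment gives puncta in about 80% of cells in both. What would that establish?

I start with what makes a truncation comparison work. Scoring puncta can compare two proteins' tendency to condense when they are present at similar concentrations, because condensation begins once concentration crosses a threshold. Full-length Sup35-GFP from its own promoter should be near native abundance. NM-GFP is driven by one of yeast's strongest promoters, on a plasmid whose copy number varies between cells. I'd roughly expect ten times as much protein or more, depending on the plasmid and fragment stability.

Is that enough to change the answer? If NM needed five times the concentration of full-length protein to condense, a tenfold excess would still carry it over the threshold. A single score after 90 minutes of severe energy depletion may also be near its ceiling, so both strains could reach 80% despite very different thresholds. Clean untreated controls would show that the puncta depend on treatment, but wouldn't reveal that difference.

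I also wonder whether NM is acting alone. Unless the chromosomal gene has been altered, these cells contain full-length Sup35, whose condensates could recruit the fragment. Starting prion-free removes existing Sup35 amyloid seeds but not this route. It matters for claiming independent condensation, though abundance is the more immediate problem.

So I'd conclude only that overexpressed NM-GFP forms or joins puncta during energy depletion. The matching 80% would not establish that NM accounts for the native protein's readiness to condense, even though that may be true. I'd express NM-GFP from the SUP35 promoter as a single integrated copy, verify comparable protein levels, and compare onset times and the fraction of fluorescence in puncta at matched cellular brightness. Supplying the essential function with Sup35's C domain alone would remove recruitment by full-length protein, and imaging C-GFP at a matched level would test whether NM is necessary.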